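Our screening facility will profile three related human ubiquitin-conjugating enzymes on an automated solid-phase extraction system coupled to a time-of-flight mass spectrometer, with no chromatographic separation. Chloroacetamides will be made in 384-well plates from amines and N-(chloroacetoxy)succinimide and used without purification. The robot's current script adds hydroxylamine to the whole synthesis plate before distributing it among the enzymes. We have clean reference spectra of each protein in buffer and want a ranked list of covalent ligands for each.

Test each enzyme's tolerance of hydroxylamine before running the library, and change the script so that the synthesis plate stays unquenched. Carried-over hydroxylamine can destroy one protein's mass signal while sparing its close relative. Spectra in buffer cannot reveal this, and cartridge desalting comes only after a day of exposure.

1. Hold each enzyme under the complete assay conditions with DMSO, with hydroxylamine at its intended final concentration, with quenched amine-free mixture and with unquenched amine-free mixture. Record absolute intensity, mass and adducts. Spectra scaled to their tallest peak can conceal a loss.

2. Assign an enzyme to the quenched arm only if its signal holds. Assign a sensitive enzyme to the unquenched arm if it remains mostly unmodified in the unquenched blank, where chloroacetylation appears in steps of about 76 Da. If neither arm works, reduce the ester or purify the products.

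3. Combine 20 µL of 10 mM amine in DMSO with 20 µL of DMSO containing two equivalents of ester and three of diisopropylethylamine. Reserve DMSO-only and reagent-only wells. Check conversion by LC-MS after one hour.

4. For the quenched arm, treat a daughter plate just before use at the tested hydroxylamine concentration. Add none for the other arm.

5. Dilute products to a nominal 50 µM with 0.5–1 µM enzyme in 25 mM HEPES pH 7.5 and 50 mM NaCl. Read after 24 hours at 4 °C.

6. Measure background in the reagent-only wells. Unquenched ester is at most fragment concentration × (ester equivalents − fractional conversion), here 50–100 µM.

7. Accept expected single adducts that exceed labelling by purified parent fragments at 50 µM, and reject multiple additions. Rank within one enzyme and arm, since comparisons across arms cannot demonstrate selectivity.

8. Verify hits as pure compounds, and assess selectivity by competition in lysate.

How widespread this sensitivity is remains unknown, so repeat step 1 whenever a construct or buffer changes.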